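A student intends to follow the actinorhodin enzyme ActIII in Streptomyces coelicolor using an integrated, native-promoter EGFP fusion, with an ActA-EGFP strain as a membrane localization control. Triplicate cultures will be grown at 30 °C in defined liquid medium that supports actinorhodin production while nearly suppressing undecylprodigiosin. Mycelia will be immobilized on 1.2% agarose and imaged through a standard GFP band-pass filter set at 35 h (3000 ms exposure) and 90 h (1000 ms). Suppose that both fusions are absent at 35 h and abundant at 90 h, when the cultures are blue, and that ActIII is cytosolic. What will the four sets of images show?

Your two time points differ in age, pigment and exposure as well as fusion abundance, so background won't necessarily cancel between them. Streptomyces hyphae have some green autofluorescence, which can change with age, and pigmented cultures can add their own emission. However, pigment fluorescence is mainly red, your band-pass filter rejects most of it, and the medium nearly eliminates undecylprodigiosin. Background would also have to triple just to look equally bright at the shorter late exposure, and rise much further to rival abundant EGFP. That is unlikely, although an untagged strain at 90 h would measure its contribution. Shared background also wouldn't explain an outline in one strain and a filled interior in the other.

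Blue actinorhodin could instead absorb some excitation or emission light. That may dim dense pellets, but the path through an individual hypha is only about a micrometre, too short for much loss. Hyphae at the pellet edges will give the clearest patterns.

At 35 h, both strains should therefore show only faint autofluorescence, with no specific localization despite the longer exposure. At 90 h, ActIII-EGFP should give clear green fluorescence throughout the hyphal interior, while ActA-EGFP should be brightest at the periphery, outlining well-focused hyphae with some blur across the centre. The appearance of these signals can reasonably be read as the fusions switching on, though any numerical comparison needs background subtraction and correction for the threefold exposure difference.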